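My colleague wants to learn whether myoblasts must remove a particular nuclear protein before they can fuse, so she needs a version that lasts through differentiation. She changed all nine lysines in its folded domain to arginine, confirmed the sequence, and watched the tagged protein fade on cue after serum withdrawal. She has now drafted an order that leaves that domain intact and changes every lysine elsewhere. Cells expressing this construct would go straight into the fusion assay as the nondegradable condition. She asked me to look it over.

The order should wait, because nothing yet shows that the new construct will last. One of the original nine changes could be stabilizing while the other eight cancel its effect. If so, she would be restoring the very lysine that drives removal. The protein would disappear, the cells would fuse, and she could wrongly conclude that removal is unnecessary.

She should look up ubiquitination sites, from any cell type, and mutate the strongest candidates individually and in one small group. Sites in the folded domain belong on that list, with as few changes there per construct as possible. Without a useful ranking, nine singles are manageable alongside the other regions.

Next she should compare each variant, including the original, with wild type before serum withdrawal. A weak starting signal makes fading hard to interpret, though a normal one cannot exclude cancellation. Only a correctly localized variant that persists across independent lines should enter the fusion assay.

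Such cancellation is thinly documented, and the site may well lie elsewhere. The small mutants will help her find out.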